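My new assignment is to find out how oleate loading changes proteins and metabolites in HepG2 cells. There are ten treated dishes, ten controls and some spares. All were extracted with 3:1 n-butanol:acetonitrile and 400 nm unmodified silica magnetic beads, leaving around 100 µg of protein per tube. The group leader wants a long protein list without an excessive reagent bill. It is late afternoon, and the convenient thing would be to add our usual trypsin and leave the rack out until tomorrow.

I should digest these for one hour at 60 °C with heat-stable rapid trypsin, even if that means ordering it. Compared with leaving the rack out with our usual enzyme, I can expect something like a quarter more proteins.

For the budget, I will choose 1:25, or 4 µg per tube. That takes 60% less enzyme than 1:10 for 40 minutes and sacrifices little depth. First the beads need 100 µL of rapid digestion buffer, including 5 mM TCEP and 20 mM chloroacetamide. Then come the enzyme and the heated hour at 1,000 rpm. Afterwards I will draw off the digest, stop it with 50 µL of 2.5% trifluoroacetic acid and desalt it.

I cannot be sure how well this generalizes between cell lines and laboratories, so the spares go first, four per protocol with the same protein load. I will score identifications, sequence coverage and scatter between replicates. If the overnight set shows fewer missed cleavages, I must not be swayed, because protein that never leaves the beads never enters that calculation.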